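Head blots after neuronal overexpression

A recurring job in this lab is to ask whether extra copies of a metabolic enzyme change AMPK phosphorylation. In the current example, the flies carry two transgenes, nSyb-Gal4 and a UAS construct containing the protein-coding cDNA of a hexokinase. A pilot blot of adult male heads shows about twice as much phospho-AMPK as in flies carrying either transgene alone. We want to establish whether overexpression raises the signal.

A rise of this size needs special care when Gal4 drives an RNAi hairpin in neurons, because even a hairpin without a fly target can roughly double or triple head phospho-AMPK. Such experiments need a driven non-targeting hairpin as their reference. The construct here encodes a protein, and these flies express no hairpin. The ordinary parental controls are therefore appropriate.

1. Backcross the driver and the UAS line into the same stock, so that background differences are not mistaken for an effect of the enzyme.
2. Set up the experimental cross, and cross each parent to the background stock. The driver-only offspring account for Gal4, while the UAS-only offspring account for the insertion and any leaky expression.
3. Rear several independent crosses of each genotype together, at similar density and on one batch of food. AMPK responds to nutritional state, so culture conditions must match.
4. Collect males of the same age at the same time of day and freeze them immediately. Lyse the heads cold with phosphatase inhibitors, since phosphorylation can change quickly during handling.
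5. Confirm that the enzyme is overexpressed, because the interpretation depends on the construct working.
6. Run all three genotypes on every gel and probe for phospho-AMPK, total AMPK and a loading control. This distinguishes increased phosphorylation from increased AMPK abundance. Keep exposures within the linear range.
7. Divide the normalized signal of the overexpressing flies by that of each parental control. Report both ratios with confidence intervals, counting independent crosses as replicates, since repeated lanes measure only technical variation.

If the signal is reproducibly above both controls, conclude that neuronal overexpression of the enzyme raises head phospho-AMPK.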